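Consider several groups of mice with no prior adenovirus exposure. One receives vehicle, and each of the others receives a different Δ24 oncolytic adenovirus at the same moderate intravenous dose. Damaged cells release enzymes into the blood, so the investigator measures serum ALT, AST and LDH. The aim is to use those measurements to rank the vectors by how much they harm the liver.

Most people would bleed once, when viral expression peaks. To see why that falls short, write the enzyme level schematically as

E(t) = B + a·f(t) + b·g(t).

Here B is the vehicle baseline. The curve f describes the early rise accompanying capsid-associated Kupffer cell death, which fades as enzymes are cleared. The curve g describes later injury linked to viral gene expression in the liver. Their sizes, a and b, depend on vector, dose and host.

At about 12 hours, g is small, so E − B mainly reflects a. At 48–72 hours, f is small, so E − B mainly reflects b. One reading cannot determine both unknowns.

It follows that every group must be bled in both windows and compared with vehicle at each, using one-way ANOVA and Dunnett's test. For some Δ24 vectors in BALB/c mice, b is near zero. In other combinations it can be dangerously large.

The timing is approximate, and laboratories disagree about late injury. Test these curves in your system by sampling at 6, 12, 24, 48 and 72 hours against vehicle.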